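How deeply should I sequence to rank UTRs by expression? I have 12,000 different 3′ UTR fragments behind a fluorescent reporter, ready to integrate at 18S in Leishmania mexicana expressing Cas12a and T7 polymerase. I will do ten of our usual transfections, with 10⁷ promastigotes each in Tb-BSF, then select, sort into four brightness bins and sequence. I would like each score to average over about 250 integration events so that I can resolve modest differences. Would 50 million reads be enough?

Best answer: Your ten Tb-BSF transfections will limit the ranking long before read depth does. Expect around 50,000 founders, or four per UTR, when you want three million. Extra reads only recount their descendants, so one odd clone can distort a score.

Cutting with Cas12a is only one of two available gains. The Lonza Basic Parasite Nucleofector kit adds roughly 20-fold on the same machine, bringing efficiency to about 1%. You then need 12,000 × 250 ÷ (10⁸ × 0.01), or three dense cuvettes. Buy six reactions.

For each, suspend 10⁸ washed cells in 100 µL of kit reagent. Add 20 µL of heat-sterilized DNA containing 10 µg of linear donor and 10 µg of validated crRNA template. Use the supplied cuvette and one X-001 pulse on a Nucleofector 2b, recover in 20–50 mL, and start donor selection six hours later, keeping the Cas12a drug present.

That rate comes from one laboratory, so verify it by limiting dilution in a pilot and in the pool. Keep over three million transfectants at every split. Then 50 million reads, about 4,000 per UTR, is a reasonable start.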